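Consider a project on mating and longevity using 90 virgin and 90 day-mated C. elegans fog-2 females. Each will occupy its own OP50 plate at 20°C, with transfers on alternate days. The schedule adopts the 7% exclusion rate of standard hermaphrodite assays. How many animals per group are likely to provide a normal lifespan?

Arithmetic says 84, but it uses a rate from outside the population being studied. Doing so assumes away the very differences that set the rate. Likewise, other species' replication speeds can make one bacterial gene copy pass for a duplication, probably because the bacterium at hand copies its chromosome more slowly.

Hermaphrodites suffer few reproductive accidents, so their rate can overstate both the yield of females and the study's power. Rupture at the vulva, still unexplained, can eliminate over half of virgins, dwarfing desiccation. Mated females are largely spared it, but half can die from larvae hatching internally.

The working answer is 36–40, or 40–45%. As laboratories do not all agree, confirm this with a full-lifespan pilot, and if 84 lifespans are needed, prepare to start about 200 per group.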